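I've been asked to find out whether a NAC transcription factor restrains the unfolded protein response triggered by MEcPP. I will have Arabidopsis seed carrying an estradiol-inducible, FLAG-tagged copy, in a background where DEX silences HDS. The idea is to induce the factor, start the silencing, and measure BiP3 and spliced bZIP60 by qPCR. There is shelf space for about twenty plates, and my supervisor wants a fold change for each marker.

Above all, I must sow the parental silencing line too, and stress it with and without estradiol. Estradiol pretreatment dampens both markers in these seedlings even when they have no transgene or XVE activator. With the NAC line alone, I would expect a drop and could easily call an inactive factor a repressor. My usual checks wouldn't save me, since the FLAG band would appear, HDS would fall, and MEcPP would build up normally.

Twenty plates give me five per group, with each plate's pooled seedlings as one biological replicate. Group 1 will be parent with DMSO, group 2 parent with estradiol, group 3 NAC line with DMSO, and group 4 NAC line with estradiol. I'll grow them together in shuffled positions. I would add unstressed plates only if I also had to show that DEX induces the markers.

Nine days after germination I'll spray 30 μM estradiol or matched DMSO. Everything gets 15 μM DEX on day 11, and I harvest on day 14. I won't germinate on estradiol, because continuous exposure stunts even the parent. The late spray leaves plants looking largely normal, apart from new leaves yellowed by DEX, though it still suppresses the markers.

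For each plate and marker I'll calculate y = Ct(reference) − Ct(marker), then the group means. Estradiol's own contribution is y2 − y1. The construct's is D = (y4 − y3) − (y2 − y1), assuming estradiol acts equally in both lines on this log2 scale. I'll test D as the genotype × estradiol interaction in a two-way ANOVA and give my supervisor 2^D with its confidence interval.

If both lines fall by a similar amount, I'll report no evidence that the factor restrains the response. If the NAC line falls clearly further, I'll report a construct effect and run an empty-vector line to separate the factor from XVE activation.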